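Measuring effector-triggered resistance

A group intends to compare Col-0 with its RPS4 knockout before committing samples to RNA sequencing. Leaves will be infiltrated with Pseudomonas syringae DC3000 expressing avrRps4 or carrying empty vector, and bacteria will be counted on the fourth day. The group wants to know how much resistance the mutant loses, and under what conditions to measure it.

The answer turns on two degrees. At 22°C, compensation, partly by SNC1, leaves the mutant as resistant as wild type, so an assay there alone hides RPS4's role. At 24°C, only wild type resists.

Because outcomes differ among laboratories, the group should grow and infect both genotypes at both temperatures in its own chambers, keeping other conditions matched. Protection is the reduction in log count relative to empty vector. If the mutant loses protection at 24°C while wild type retains it, the group should measure RPS4's contribution there and report both results.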